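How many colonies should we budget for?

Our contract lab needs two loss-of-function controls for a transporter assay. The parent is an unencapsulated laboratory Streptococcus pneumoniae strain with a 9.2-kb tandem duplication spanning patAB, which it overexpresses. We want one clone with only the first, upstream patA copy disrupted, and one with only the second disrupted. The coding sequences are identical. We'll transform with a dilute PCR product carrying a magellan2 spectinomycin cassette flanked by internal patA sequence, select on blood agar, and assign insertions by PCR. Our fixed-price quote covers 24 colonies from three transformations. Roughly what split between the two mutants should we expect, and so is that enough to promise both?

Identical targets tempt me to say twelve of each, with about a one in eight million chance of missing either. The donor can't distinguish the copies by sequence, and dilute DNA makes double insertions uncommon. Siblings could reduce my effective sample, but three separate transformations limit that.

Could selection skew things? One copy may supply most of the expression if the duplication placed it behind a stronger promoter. To give a colony, the incoming strand has to pair with its target, integrate, express resistance and leave a cell that grows. All of that happens in the target's surroundings, which differ here. The first copy keeps its native upstream region, while the second follows a new junction and may be heavily transcribed. Identical coding sequences therefore don't guarantee equal recovery. If one class made up only 5% of colonies, I'd miss it in about 29% of screens this size, and all three transformations would share the bias.

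I can't calculate the direction or strength of that bias. The limited experimental evidence points one way for this kind of patAB duplication: recovered insertions tend to lie overwhelmingly in the first copy. The cause is unknown, and the pattern needn't hold at other loci. Mapping the first dozen independent colonies would show whether recovery is one-sided.

I'd expect all or nearly all 24 in the first copy, and probably none in the second. That risk is too high to promise both, so I'd quote for the first-copy mutant and offer the second as separate work without a guarantee.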